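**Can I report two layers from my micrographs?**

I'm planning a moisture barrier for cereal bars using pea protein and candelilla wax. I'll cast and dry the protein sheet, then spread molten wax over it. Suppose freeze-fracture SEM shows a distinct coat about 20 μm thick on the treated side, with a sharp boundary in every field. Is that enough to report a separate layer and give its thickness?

**Best answer**

That is enough. When fracture SEM clearly resolves a layer, you can report it.

The trouble with these two ingredients comes when people emulsify the wax into the protein, see no layers on the broken edge, and conclude that it stayed dispersed. Those films can look unlayered in the electron microscope while showing three layers in stained sections under differential interference contrast. It is the inference from an absent boundary that needs extra evidence.

You would have a visible boundary in every field, on the very side where you applied the wax. Your claim would rest on something the instrument actually resolved, and you don't need a dye to establish that it is there.

Just take the normal care with the measurement. Keep track of the coated side, mount the fracture face square to the beam so that the coat isn't foreshortened, and measure at several positions on independently made sheets. Then report a two-layer film, with the mean coat thickness, its spread and a representative image.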